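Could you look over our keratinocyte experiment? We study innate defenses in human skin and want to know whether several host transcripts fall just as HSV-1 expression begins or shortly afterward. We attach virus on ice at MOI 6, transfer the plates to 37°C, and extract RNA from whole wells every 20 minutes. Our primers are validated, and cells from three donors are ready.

Those wells will blend cells before and after onset. Coordinating entry cannot prevent this, because much of the variable delay seems to follow nuclear arrival.

Above all, move the chilled cultures promptly to 39°C and maintain it. Next, increase the MOI to about 20, since infecting everyone does not make them start together. Pair every harvest with a 39°C mock, as heat changes host transcripts.

The benefit is established mainly for a heat-responsive reporter in Vero cells, so compare native viral onset in individual keratinocytes at both temperatures. If heat disturbs the defenses you study, keep 37°C and accept coarser timing.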